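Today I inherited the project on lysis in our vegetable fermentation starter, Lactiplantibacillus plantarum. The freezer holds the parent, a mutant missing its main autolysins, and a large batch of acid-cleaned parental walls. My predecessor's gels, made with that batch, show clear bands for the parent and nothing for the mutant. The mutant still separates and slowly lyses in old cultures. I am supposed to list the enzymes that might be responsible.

The mutant still separates, yet every blank lane came from fully cross-linked, stripped walls. That gives me two ways to have missed an enzyme. The network might hold together after modest cutting, and the acid might have removed polymers the enzyme needs.

My priority is therefore a loosely cross-linked derivative of this very starter. A neighbour's strain would be quicker to get, but our enzyme might barely touch it. In *Enterococcus faecalis*, the suitable substrate lacks all three class A penicillin-binding proteins. I cannot assume that transfers, so I will check candidate mutants for more muropeptide monomers relative to oligomers.

Although I care about old cultures, I will harvest substrate around OD600 0.3, because young walls may digest faster. I will wash and autoclave the cells, strip half with trichloroacetic acid, and wash that half again. Stripping could help or could wipe out the signal, so each half gets its own gel at 0.2% weight/volume. Parental cells get the same treatments, making four gels. I need those controls because the idea rests on one enzyme from another species, and cross-linking is only the probable explanation.

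On each gel I will run parent and autolysin-mutant extracts, plus about 20 µL of each overnight supernatant. Renaturation will take 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton. For comparing band strengths, I will try 36 hours. Then I will stain with 1% methylene blue in 0.01% potassium hydroxide.

If something appears, I will send the matching slice of a plain gel for mass spectrometry. The most abundant hit could be a bystander, so each candidate needs deletion and complementation, followed by testing purified protein on our native and stripped walls in solution. I will label my inventory incomplete regardless, since enzymes that need partners or fail to refold can escape it.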